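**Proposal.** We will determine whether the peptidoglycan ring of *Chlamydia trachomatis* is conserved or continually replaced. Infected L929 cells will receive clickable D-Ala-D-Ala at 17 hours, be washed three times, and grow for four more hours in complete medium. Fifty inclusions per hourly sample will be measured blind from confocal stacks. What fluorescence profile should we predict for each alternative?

**Review.** The design relies on the size of a pool to reveal how fast it drains. If the pool is still being filled, even rapid drainage may produce no decline. Tick researchers meet this when they count larvae attached to a rodent: newly attached or newly noticed ones mask those that have fed and gone.

Here the pool is ring label, and it is refilled by probe that washing leaves behind. Both alternatives therefore predict a steady total per inclusion, with each bacterium dimming by half per generation. You would probably call the ring conserved, although it loses most of its label within about 30 minutes once synthesis stops.

Because these bacteria keep incorporating retained probe even with excess unlabeled D-Ala-D-Ala present, please add a chase in the reversible inhibitor MP265 at 125 µM, with a vehicle control. Show first that it prevents labeling. Sample at 0, 5, 15, 30, 45 and 60 minutes, rule out lysis, and repeat with 75 µM A22. Finally, lift the block after an hour in additional wells and fix 30 and 60 minutes later. The prediction to write down is that label will disappear during arrest and reappear in probe-free medium.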